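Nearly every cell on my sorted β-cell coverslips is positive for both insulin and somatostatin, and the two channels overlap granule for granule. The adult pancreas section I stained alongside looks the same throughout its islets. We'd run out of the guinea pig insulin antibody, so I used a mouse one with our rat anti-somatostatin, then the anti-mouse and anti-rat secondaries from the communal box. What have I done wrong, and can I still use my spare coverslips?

Your secondaries are almost certainly cross-reacting. Mouse and rat IgG are similar enough that anti-mouse binds rat, and vice versa, unless each has been adsorbed against the other species. Adult islets should show separate β and δ cells, so the overlap in your pancreas section points to the staining.

Your unstained spares should be fine. Keep them fixed in PBS at 4°C and get anti-mouse adsorbed against rat and anti-rat adsorbed against mouse. Check the datasheets, because "cross-adsorbed" doesn't always include those species.

Before using the spares, stain pancreas sections with each primary alone plus both secondaries. Signal in the wrong channel identifies the offending secondary. Also run each primary with only its own secondary and image both channels. If the overlap persists there, it's bleed-through, so acquire sequentially with well-separated dyes such as 488 and 647. A section without primaries will reveal background, including endogenous IgG if the tissue is mouse or rat.

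If you can't get those secondaries, use a rabbit insulin or C-peptide antibody with the rat anti-somatostatin. Alternatively, finish the somatostatin staining, block with 5% normal mouse serum, then add directly conjugated mouse anti-insulin.

You're ready for the coverslips once the pancreas shows a distinct minority of δ cells. If your cells are stem cell derived, a few true double positives may remain.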